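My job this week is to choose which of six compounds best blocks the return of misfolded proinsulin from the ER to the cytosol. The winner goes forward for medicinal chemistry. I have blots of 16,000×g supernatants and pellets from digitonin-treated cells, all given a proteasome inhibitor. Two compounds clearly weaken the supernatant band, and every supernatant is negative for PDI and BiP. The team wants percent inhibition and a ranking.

Before ranking anything, I need to know what that band contains. Small ER-to-Golgi carriers stay suspended at this speed, and PDI and BiP can miss them because both are largely retained in the ER. The band is only a ceiling on the free proinsulin extracted. A compound that stops vesicle budding could win my ranking, while a real inhibitor could be hidden by vesicle cargo.

I cannot assume a constant background, so I will repeat every treatment and spin each supernatant again at 100,000×g for 30 minutes at 4°C. The cleared liquid must keep Hsp90 and lose ERGIC-53. I will also treat both supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Proinsulin digested only with detergent was enclosed.

Using equal cell equivalents, I will calculate F = final supernatant / (final supernatant + both pellets), then percent inhibition = 100 × (1 − F with compound / F with vehicle). The ranking will describe accumulation under proteasome inhibition. I also want evidence of signal peptide cleavage, since protein that never entered the ER would be free too.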